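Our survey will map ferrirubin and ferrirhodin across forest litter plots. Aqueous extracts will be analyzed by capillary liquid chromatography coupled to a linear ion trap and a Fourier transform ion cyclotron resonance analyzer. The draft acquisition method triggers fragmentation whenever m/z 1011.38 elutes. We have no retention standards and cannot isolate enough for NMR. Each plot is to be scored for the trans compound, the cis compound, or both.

Treat the extracts with 8-hydroxyquinoline to strip out iron, and retarget acquisition to the protonated ligands at m/z 958.47. Chromatography may separate the ferric complexes, but their similar fragments cannot tell us which is which.

We will label a chromatographic peak trans when it shows strong internal hydroxyornithine loss (130.074 Da) with its three acyl groups intact. We will label it cis when serial losses of 112.052 Da predominate. Because the supporting evidence is limited, we will check pattern stability across collision energies and leave intermediate spectra unassigned until standards are obtained.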